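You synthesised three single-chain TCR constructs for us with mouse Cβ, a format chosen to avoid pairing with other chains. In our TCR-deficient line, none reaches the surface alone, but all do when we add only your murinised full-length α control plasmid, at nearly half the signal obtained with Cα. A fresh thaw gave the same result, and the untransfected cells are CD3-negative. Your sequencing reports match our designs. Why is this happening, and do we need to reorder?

You shouldn't need to reorder on this evidence. In TCR-deficient cells, nearly any lone α chain can rescue this format, because no β chain competes for it. Our murinised control exaggerates this, since its mouse Cα is the natural partner of your mouse Cβ. It supplies the missing constant domain, allowing CD3 assembly and surface export. The single-chain format tethers Vα to Vβ but leaves Cβ available, and mouse Cβ only reduces pairing with human chains. No expression alone is expected.

That makes this plasmid unsuitable as a negative control. The relevant test is a fully human α chain under competition. Run each construct alone, with mouse Cα, and with two or three human α chains, with and without a full-length β from a different Vβ family. Also add mouse Cα to those mixtures to see how much intended binding survives. Keep DNA amounts equal, gate on a transfection marker, and read your construct's Vβ and multimer, since ordinary αβ pairs also bring up CD3.

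Multimer binding proportional to Vβ suggests the α is just lending its constant domain, while Vβ without multimer suggests Vα replacement. To test that directly, use a CDR3α point mutant that reaches the surface with Cα but loses multimer binding. Binding restored by the intact parental α shows replacement. Make the final decision in primary T cells, comparing the mutant plus parental α against the mutant plus Cα. There is no established cutoff, so judge against replicate variation.

Only if mispairing persists there would we suggest a Vα-linker disulfide or knocking out endogenous TRAC and TRBC. Otherwise, keep the constructs and coexpress mouse Cα.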